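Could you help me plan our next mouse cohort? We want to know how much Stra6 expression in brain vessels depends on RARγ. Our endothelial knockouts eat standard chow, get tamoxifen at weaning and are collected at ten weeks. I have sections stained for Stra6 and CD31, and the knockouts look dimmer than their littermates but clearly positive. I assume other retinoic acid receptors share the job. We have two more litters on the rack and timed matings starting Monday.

Raise the next litters without vitamin A, delete RARγ, and only then supply the vitamin. Chow induces Stra6 before you inject, and that expression can linger for weeks, resembling compensation. Waiting longer is an unreliable fix.

1. Move dams to vitamin A-free food at embryonic day 14 and continue through nursing. Liver stores may defeat a start at weaning, and merely lowering the vitamin then does little.
2. Wean onto the same food at three weeks, monitoring growth and health.
3. At four weeks, give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally daily for three days.
4. At five weeks, switch six or seven per genotype to a matched diet with 14,000 IU/kg vitamin A, which brings back the control signal. Ideally, keep additional mice of both genotypes depleted.
5. At six weeks, perfuse and collect brains with the brainstem attached.

In the rostral medial accumbens shell and posterior ventral cochlear nucleus, measure the percentage of CD31-positive vessel length that is Stra6-positive. Score strong and weak staining separately, expecting the difference mainly in the strong class. Meninges and choroid plexus stay positive on either diet and serve as staining controls.

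Confirm that depleted mice have little signal and that refed controls match continuously supplemented mice. Otherwise, adjust the feeding periods. For each genotype, induction is refed minus depleted signal, and dependence is 1 − (knockout induction / control induction). Verify deletion before crediting any remainder to other receptors.

Keep your two existing litters on the old schedule as a maintenance comparison, since sustaining expression may have different requirements from starting it. The evidence for this approach is limited to immunostaining, with age and dietary history as possible confounders. Leftover protein is a plausible but unmeasured explanation, which you could probe by looking for Stra6 transcript in those litters.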